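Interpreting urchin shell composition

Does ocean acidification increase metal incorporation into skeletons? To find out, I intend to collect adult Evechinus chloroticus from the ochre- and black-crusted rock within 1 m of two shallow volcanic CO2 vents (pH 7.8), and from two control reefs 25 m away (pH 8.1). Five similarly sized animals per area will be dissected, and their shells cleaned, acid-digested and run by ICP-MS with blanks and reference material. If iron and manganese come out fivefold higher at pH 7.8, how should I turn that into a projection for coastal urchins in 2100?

Consider what an urchin experiences within a metre of one of these vents. It sits in pulses of diluted volcanic fluid and scrapes its food from ochre and black crusts. Those colours strongly suggest iron oxyhydroxides and manganese oxides or metal sulphides, deposited as metal-bearing fluid meets seawater. The animal is therefore probably bathing in and swallowing the very elements you intend to measure, while the controls receive much less.

That difference could easily explain your result. Hydrothermal fluids can carry iron and manganese at orders of magnitude above seawater levels, so a small admixture could raise exposure fivefold. Lower pH does have an effect, since a drop of 0.3 units slows ferrous iron oxidation roughly fourfold, but dissolved manganese speciation changes little. An ordinary coastal urchin in 2100 will experience the lower pH without the volcanic metal supply. Any vent warming is probably a smaller influence.

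The metal may also not have been incorporated by the animal. Its skeleton is porous, and oxide particles can lodge on it in life or enter from spilled gut contents during dissection. Whatever survives cleaning and dissolves in the digest counts as shell metal. Just 0.01% by mass of an iron-rich oxide adds roughly 50 μg/g of iron, which could rival the skeletal content. Blanks and reference material won't reveal this.

You shouldn't turn the fivefold difference into a projection. It would show that shells from these vents contain more iron and manganese, most likely because more is supplied, with any pH contribution inseparable. For a projection, rear urchins in the same coastal seawater on the same diet, adjusting pH to 8.1 and 7.8 with clean CO2, and analyse marked new growth after removing organic matter and oxide coatings. If you still sample the vents, measure metals in the water, crusts and food, and present it as a study of vent exposure.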